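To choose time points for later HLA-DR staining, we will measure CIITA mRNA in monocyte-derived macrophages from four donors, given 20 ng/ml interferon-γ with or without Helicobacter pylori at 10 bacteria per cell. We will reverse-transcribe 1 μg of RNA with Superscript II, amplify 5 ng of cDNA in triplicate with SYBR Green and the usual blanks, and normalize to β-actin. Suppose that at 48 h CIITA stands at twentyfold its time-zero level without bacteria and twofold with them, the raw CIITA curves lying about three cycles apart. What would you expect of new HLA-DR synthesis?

Your readout is the cycle at which SYBR Green detects enough double-stranded product, expressed relative to β-actin. Infection can alter actin expression, so it is fair to ask whether the denominator created the difference. If CIITA were really unaffected, actin would have to rise about tenfold with bacteria, and the raw CIITA curves from equal input would nearly overlap. Instead, they lie about three cycles apart, or roughly eightfold, close to the normalized tenfold difference. That leaves only about a third of a cycle for actin to explain.

Bacterial RNA could also take up part of the microgram and dilute the human transcripts. It would have to make up nearly 90% of the sample to cause this shift, which is implausible at this inoculum, and it would delay actin equally and cancel on normalization. Primer dimers or genomic DNA, which your blanks and melt curves should reveal, would tend to raise the weaker signal and understate the gap.

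The reduction in CIITA is therefore convincing. Because CIITA is the limiting coactivator for HLA-DRA and HLA-DRB transcription, I would expect substantially less new HLA-DR synthesis with H. pylori around 48 hours and afterwards, probably much closer to the unstimulated rate than to that with interferon-γ alone. It need not be exactly tenfold lower or fall to zero, since CIITA remains above baseline and existing HLA-DR mRNA can still be translated. Macrophages also carry long-lived HLA-DR protein, so staining will show a smaller, later difference, most likely a blunted rise. I would stain at 0, 24, 48 and 72 hours, expecting the clearest separation at 48 to 72 hours, and add 96 hours if the cells remain healthy.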